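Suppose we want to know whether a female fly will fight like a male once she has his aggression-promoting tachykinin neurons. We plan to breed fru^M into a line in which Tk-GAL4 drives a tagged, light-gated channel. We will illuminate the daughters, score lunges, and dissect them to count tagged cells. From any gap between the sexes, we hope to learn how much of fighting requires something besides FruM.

Each lunge score comes from stimulating whichever cells express the channel, and that set depends on both fru alleles. Males have about five or six of these neurons per hemibrain. So do females with fru^M over the fru^4-40 deficiency. Females with fru^M over a wild-type allele have fewer labeled cells, and we don't know why. If they fight weakly, you may simply have stimulated an incomplete set.

So put the deficiency into the channel stock. Test the two female genotypes separately, beside females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40, all with the same tools. If you need a recombinase, choose Otd-nls:FLPo, since fru^FLP behaves as a hypomorph, judging only from male counts of these cells. With another driver, you would have to establish anew which females match males.

Even with male-like anatomy, expect sparse lunging, occasionally aimed at females, which males rarely attack. These flies keep female doublesex, though that doesn't prove doublesex explains the gap. Confirm the counts, then measure the behavioral gap using fru^M/fru^4-40 females.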